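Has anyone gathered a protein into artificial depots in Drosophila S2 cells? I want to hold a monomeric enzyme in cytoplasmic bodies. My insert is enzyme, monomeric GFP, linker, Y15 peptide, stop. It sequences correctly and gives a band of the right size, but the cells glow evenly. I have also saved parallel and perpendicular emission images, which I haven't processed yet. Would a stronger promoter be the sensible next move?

Change the insert before the promoter. Y15 can be a poor assembler when it forms the very end of a protein. Try start, Y15, short glycine linker, enzyme-GFP, stop. If your enzyme won't tolerate that, put an HA epitope between your existing Y15 and the stop. Don't trim Y15 to make room, and don't assume any other tail will do.

Nobody knows why the tail helps, and the evidence is slight and from mammalian cells. Run all three versions at comparable expression to see what holds in flies.

Your second problem is that everything in your fusion is monomeric. Visible bodies seem to form when the cargo's own oligomerization links fibrils together, so even a repaired construct may glow evenly. A stronger promoter addresses neither cause.

Your polarization images can tell you more:

1. Image two controls with the same settings, one lacking Y15 and one with a proline substituted into its middle.
2. Measure untransfected cells and subtract their signal separately from each channel.
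3. Work out the anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). I∥ is parallel emission, I⊥ is perpendicular emission, and G is your instrument's correction for detector bias.
4. Compare r with the controls. Neighboring fluorophores pass energy between them and lower it, so an even glow with reduced r points to tiny clusters. With no reduction, suspect tag position or expression.
5. Back this up by centrifuging lysates and checking that the fusion shifts into the pellet more than the controls do.

For actual depots, co-express a Y15-tagged tetramer in a distinguishable color to recruit your tagged enzyme. Check where the granules sit, and add a nuclear export signal if they are nuclear. Finally, expect solid-like bodies with little recovery after bleaching. If you hope to release the enzyme later, choose a different system.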